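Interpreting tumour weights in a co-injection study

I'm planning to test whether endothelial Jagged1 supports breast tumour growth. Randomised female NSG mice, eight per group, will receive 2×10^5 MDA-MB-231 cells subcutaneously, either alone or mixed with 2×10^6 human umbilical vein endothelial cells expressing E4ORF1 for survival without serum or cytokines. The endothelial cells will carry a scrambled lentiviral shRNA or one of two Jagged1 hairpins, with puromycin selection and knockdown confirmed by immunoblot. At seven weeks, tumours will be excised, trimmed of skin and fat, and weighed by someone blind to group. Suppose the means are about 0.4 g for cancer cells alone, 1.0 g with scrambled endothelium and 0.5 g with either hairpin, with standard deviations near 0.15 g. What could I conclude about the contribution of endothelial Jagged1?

With a tenfold excess of engineered endothelium, it is worth asking whether you would be weighing those cells themselves. Two million endothelial cells amount to roughly 2 to 10 mg, against a gain of 600 mg, so they would need to expand about sixtyfold or more. E4ORF1 supports their survival without making them tumorigenic, so that is unlikely even in NSG mice.

A hairpin could also impair the cells through an unintended target, but two different sequences giving the same result against a similarly transduced and selected control make that unlikely too.

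You could conclude that endothelial Jagged1 is needed for most of the growth advantage conferred by co-injected endothelium in this model. Knockdown cuts the gain from 0.6 g to 0.1 g, a reduction of roughly 80%. The 0.5 g drop is large against a standard error of about 0.075 g for the difference, while the remaining 0.1 g is not clearly distinguishable from zero. The weights leave open whether Jagged1 acts directly on Notch in the cancer cells or through endothelial persistence and vessel formation, but either route supports your hypothesis.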